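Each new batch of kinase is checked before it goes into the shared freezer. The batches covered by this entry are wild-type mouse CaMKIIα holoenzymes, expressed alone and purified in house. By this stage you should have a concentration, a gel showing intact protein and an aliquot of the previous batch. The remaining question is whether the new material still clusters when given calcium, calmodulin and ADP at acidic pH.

Use the ordinary 16,000 × g assay. Collection at 100,000 × g is needed for CaMKIIβ, whose clusters largely stay suspended at the lower force. These batches contain only α, whose clusters pellet readily in a microcentrifuge.

1. Pre-clear both batches at 100,000 × g for 45 min at 4 °C, so that storage aggregates are not counted as new clusters.
2. Mix 0.5 µM kinase with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. Allow 5 min at room temperature for clusters to form.
3. Make a control for each batch at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP. This shows how much pellets without induction.
4. Spin equal volumes at 16,000 × g for 30 min at 4 °C, which collects α clusters and leaves free holoenzymes dissolved.
5. Measure the pellet (P) and supernatant (S), and calculate P/(P + S) to allow for differences in input.
6. Log both fractions and their ratio. A mostly soluble control and an induced increase like that of the previous batch show that the protein clusters normally.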